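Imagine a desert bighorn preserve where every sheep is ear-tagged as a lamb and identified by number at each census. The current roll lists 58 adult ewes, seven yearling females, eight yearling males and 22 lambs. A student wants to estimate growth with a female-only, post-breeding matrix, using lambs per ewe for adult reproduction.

1. When would that ratio mislead?

It misleads when the ewe total includes yearlings, the suspected reason many desert bighorn surveys list so few. Persistent shortfalls favor adding all yearlings to the denominator and giving yearling females twice the resulting ratio.

2. Could that happen here?

No. The tags establish every animal's age and sex, so all 58 ewes are adults.

3. What should the student enter?

Use the ordinary 22/58, about 0.38, halve it to 0.19 daughters, and apply it only to breeding females.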